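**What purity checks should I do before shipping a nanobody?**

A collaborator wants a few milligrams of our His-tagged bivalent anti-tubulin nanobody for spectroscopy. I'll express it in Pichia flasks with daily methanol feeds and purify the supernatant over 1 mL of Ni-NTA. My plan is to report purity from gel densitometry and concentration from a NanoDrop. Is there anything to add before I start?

A label saying "over 90% pure" could end up on a tube of bright yellow liquid. Densitometry compares your band with other proteins, so it misses the pigment that nanobodies can bring along from methanol-induced Pichia. That pigment stays through the usual imidazole wash and has a wide absorbance peak around 400 nm. It may also make your NanoDrop concentration too high.

The fix is to wash with 1% LDAO (lauryldimethylamine N-oxide) while the protein is still bound. With your 1 mL bed, each milliliter is one column volume.

1. Make 20 mM Tris, 150 mM NaCl, pH 8.0, and use it for every solution below.
2. Load the resin and apply 20 mL with 20 mM imidazole.
3. Apply 20 mL with 1% LDAO.
4. Apply 30 mL with no additives.
5. Collect the protein in 300 mM imidazole.
6. Run your gel and scan the eluate, zeroing on elution buffer.

This leaves no visible color and no detectable absorbance across 350–500 nm, and there is no noticeable drop in protein recovery.

The choice of detergent matters. Practical experience is that 1% Triton X-100 achieves nothing and 1% Empigen achieves only a little, even though Empigen is zwitterionic too. Nor do 1 M NaCl or anion exchange get rid of the yellow.

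Ask whether your collaborator's measurement is sensitive to detergent. If so, assay the residual LDAO, because there is no established figure for what remains after step 4. Check tubulin binding as well. Your construct is the kind for which the wash is established, but preserved binding is documented for just one such fusion. For an unrelated protein, I'd first compare color, recovery and activity between LDAO-washed and buffer-washed halves of the resin.

For this shipment, do the LDAO wash and send the spectrum and binding result along with the gel.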